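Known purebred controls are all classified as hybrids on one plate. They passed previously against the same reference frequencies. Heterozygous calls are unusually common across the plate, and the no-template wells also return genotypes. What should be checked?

Check for contamination first. Foreign DNA or PCR product would explain both the positive blanks and the extra heterozygotes, which make purebreds look like hybrids. Treat the whole plate as failed and leave the reference frequencies alone.

1. Compare raw signals with a good plate. Strong blanks within genotype clusters support contamination. If they sit near background, check calling thresholds, normalisation and dye settings. In endpoint assays, excess cycling can also make blanks drift.
2. Confirm the plate map and orientation, in case the supposed blanks held samples, although that alone wouldn't explain widespread heterozygosity.
3. Map heterozygosity by well. A uniform excess suggests contaminated water, master mix or assay stock, while stripes or patches suggest pipetting carryover or a leaking seal.
4. Run a few purebreds and several blanks with old and fresh reagents side by side. If only the old reagents fail, discard them. If blanks are clean but purebreds remain heterozygous, return to stock DNA or extract again. If fresh blanks also amplify, suspect the workspace or pipettes.

Before repeating the plate, clean surfaces with fresh 10% household bleach followed by water, use filter tips, and set up away from amplified products. Spin plates down before unsealing them. Also review other plates that shared those reagents, since lighter contamination can produce believable false backcrosses.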